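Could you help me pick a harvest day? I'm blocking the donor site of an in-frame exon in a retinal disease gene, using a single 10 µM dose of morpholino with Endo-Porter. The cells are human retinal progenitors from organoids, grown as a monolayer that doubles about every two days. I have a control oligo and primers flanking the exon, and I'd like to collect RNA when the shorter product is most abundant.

The shorter product appears as oligo enters cells and newly spliced RNA replaces old transcripts. In intact, mature organoids it can accumulate for weeks, possibly because entry is slow and nondividing cells retain the oligo. Your cells are directly exposed and double every two days, steadily diluting it, so the usual early harvest is appropriate.

Collect treated and control wells at 48 hours, with additional wells at 24, 72 and 96 hours. Calculate 100 × skipped / (skipped + full-length), check viability, and use the best day. Expect the effect to fade afterward.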